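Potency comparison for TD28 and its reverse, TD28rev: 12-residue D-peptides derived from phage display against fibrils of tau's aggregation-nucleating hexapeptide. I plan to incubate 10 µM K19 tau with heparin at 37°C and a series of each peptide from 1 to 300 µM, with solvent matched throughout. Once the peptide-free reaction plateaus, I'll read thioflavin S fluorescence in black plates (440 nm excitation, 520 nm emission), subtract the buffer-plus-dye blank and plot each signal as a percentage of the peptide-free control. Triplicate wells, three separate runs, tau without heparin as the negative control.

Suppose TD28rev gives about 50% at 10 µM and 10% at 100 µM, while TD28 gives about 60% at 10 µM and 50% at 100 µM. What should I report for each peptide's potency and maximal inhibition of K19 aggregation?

Thioflavin S reports amyloid-like structure regardless of which molecule forms it. Peptides selected to bind a beta-sheet surface may also self-associate, and reversing the sequence can change that tendency. At 100 µM, a 12-residue peptide supplies roughly 0.15 mg/mL, compared with about 0.1 mg/mL of K19. Aggregation of only part of it could therefore account for much of TD28's remaining signal. Neither the dye blank nor tau without heparin would reveal this.

The curve makes that concern substantial. TD28 nearly matches TD28rev at 10 µM, yet barely improves with tenfold more peptide. True partial inhibition is possible, but falling tau fluorescence plus rising peptide fluorescence would look the same. Conversely, either peptide could lower the signal by displacing dye from fibrils.

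For now, report that TD28rev halves fluorescence at about 10 µM and reduces it by about 90% at 100 µM, while TD28 reduces it by about 40% and 50% at those concentrations. TD28's potency and maximal inhibition of aggregation remain undetermined, so 50% should not be reported as its ceiling. To resolve this, incubate each peptide concentration without tau, with and without heparin, and measure its fluorescence. Then confirm inhibition by quantifying pelleted and soluble K19 on gels, which also tests TD28rev's apparent IC50 of 10 µM.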